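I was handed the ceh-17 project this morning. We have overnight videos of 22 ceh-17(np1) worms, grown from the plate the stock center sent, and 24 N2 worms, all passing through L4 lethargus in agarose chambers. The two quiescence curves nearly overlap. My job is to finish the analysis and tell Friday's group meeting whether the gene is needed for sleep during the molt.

I am tempted to say no, but these videos compare two whole genomes. The stock-center strain also carries fln-2(ot611), an X-linked nonsense allele, and this or another background variant hides a quiescence deficit. Once outcrossed, the mutant has shorter sleep bouts and longer motion bouts within a lethargus of normal length. Filming more stock animals would only make a biased answer more precise.

The genetics therefore comes first. I will sequence the ot611 site in the mutant, our N2 and the males I plan to use. Then I will backcross to verified wild type, confirm that np1 is retained and ot611 is gone, and record wild type, stock and outcrossed worms under matched conditions.

For scoring, I will subtract consecutive frames taken two seconds apart and call a change below 1% of body size quiescent. Quiescent runs longer than six seconds are sleep bouts, and the rest are motion bouts. I need paralyzed worms and awake larvae to check those thresholds, since confinement can induce sleep. I will divide quiescent frames by all frames in ten-minute windows, report lethargus length, bout durations and transition counts, and check locomotion outside lethargus.

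What can I do before Friday? I can plot each sleep bout against the preceding motion bout and fit sleep duration against genotype, preceding motion duration and their interaction, with animal as a random effect. Wild type sleeps longer after longer activity. That relationship is impaired in both stock and outcrossed mutants, so our existing videos may already reveal a defect.

About totals, I will say only that this strain resembles N2. A deficit appearing after outcrossing would point to a modifier, though blaming fln-2 would require putting ot611 back alone. I would also want rescue to confirm ceh-17, and cell-specific manipulation before crediting ALA, because SIA neurons express the gene too.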